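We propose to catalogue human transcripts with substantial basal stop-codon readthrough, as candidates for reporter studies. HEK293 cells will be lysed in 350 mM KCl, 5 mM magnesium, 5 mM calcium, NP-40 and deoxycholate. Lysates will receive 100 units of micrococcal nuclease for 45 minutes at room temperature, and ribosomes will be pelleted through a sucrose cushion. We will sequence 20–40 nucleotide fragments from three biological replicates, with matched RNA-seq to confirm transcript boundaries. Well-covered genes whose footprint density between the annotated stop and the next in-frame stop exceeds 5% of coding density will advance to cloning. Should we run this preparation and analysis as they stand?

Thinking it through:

The quantity of interest is translation past a stop codon, but the recorded quantity is nuclease-resistant RNA that pellets and maps downstream of it. Unannotated splicing or transcript ends could distort that signal, although matched RNA-seq largely addresses them. Sampling noise is limited by the coverage requirement and three replicates. The remaining assumption is that downstream fragments come from elongating ribosomes.

This preparation does little to establish that. Micrococcal nuclease prefers A and U, and its activity is reduced at high salt, so structured or protein-bound stretches of 3′ UTR may survive digestion, although results differ between laboratories on whether high salt and lighter digestion raise the UTR signal. A cushion collects large ribonucleoprotein complexes and incompletely digested RNA along with monosomes, and a 20 to 40 nucleotide window admits many such fragments. High salt should strip some loosely bound proteins and idle ribosomes, but it cannot be relied on to remove all of this material, including ribosomes that linger beyond the stop without translating.

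Such background would be reproducible and transcript specific, so replicates would agree and RNA-seq would simply confirm that the UTR exists. Basal readthrough is usually well below one percent, which means that even modest background could dominate the genes exceeding five percent in a short window. Reading frame would normally distinguish the two, but the ragged ends left by micrococcal nuclease blur triplet periodicity.

There is thus a substantial risk that the protocol would mostly nominate UTRs that protect well, although the size of the excess cannot be predicted. It should not be run as it stands. The better preparation uses titrated RNase I at conventional salt, around 150 mM, with monosome isolation. Genes should advance only when their extensions show normal-length footprints phased in the coding frame, with density falling after the next in-frame stop.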